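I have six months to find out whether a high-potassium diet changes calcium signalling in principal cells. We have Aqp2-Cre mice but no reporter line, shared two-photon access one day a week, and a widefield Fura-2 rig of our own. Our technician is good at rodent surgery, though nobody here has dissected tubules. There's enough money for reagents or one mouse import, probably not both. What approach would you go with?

I'd spend the money on reagents and use Fura-2 in split-open collecting ducts on your own rig. It is an established preparation, you can work daily, and a ratiometric dye lets you compare resting calcium between diet groups. Importing, crossing and growing up reporter mice would take four to five months, leaving only a handful of two-photon days.

1. Spend the first six weeks learning the dissection, ideally with a few days for your technician in a lab that does it. Tease cortical ducts from thin slices in ice-cold buffer, using their branching to recognise them. Stick them to poly-L-lysine coverslips and open them with a sharp micropipette.
2. Load with 2 to 5 µM Fura-2 AM for about 40 minutes at room temperature, wash for 15 minutes, and record background-subtracted 340/380 ratios.
3. In months three and four, compare about 5% potassium with a matched 1% diet for seven days, keeping the anion consistent. Start with six to eight mice per group, staggered and balanced for sex. Monitor weight and confirm intake by urinary potassium.
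4. Measure resting ratio, then responses to a flow step and 10 to 100 µM ATP. Add a TRPV4 agonist if funds allow, since that channel is implicated in potassium adaptation.
5. Identify principal cells by aquaporin-2 staining of the recorded field, and analyse blind with the mouse as the replicate. That leaves two months for repeats.

Set a checkpoint at week six. If hand dissection is still unreliable, use a brief collagenase digestion and pick out the ducts, treating both groups identically because enzymes can alter responses.

Isolated ducts reveal lasting adaptations but lose native flow and hormones. If those are central to your question, use your technician's skills for two-photon imaging with locally loaded dye, accepting a lower yield. Deliver Rhod-2 AM by micropuncture into or beside distal tubules, since injecting it under the capsule leaves collecting ducts almost unlabelled. A Cre-dependent GCaMP line becomes the best choice if a neighbouring lab can give you breeders now, so ask around this week.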